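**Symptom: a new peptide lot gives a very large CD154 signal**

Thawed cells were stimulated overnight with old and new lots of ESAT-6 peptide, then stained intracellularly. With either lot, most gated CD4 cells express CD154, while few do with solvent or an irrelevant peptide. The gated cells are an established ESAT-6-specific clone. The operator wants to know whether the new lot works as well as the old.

**Assessment:** CD154 alone can overcount when overnight cultures of mixed blood cells are used to decide who is sensitised, because background noise and non-specific activation can resemble rare specific cells. Laboratories differ on this, so that application needs checking against known positive and negative donors.

Here the cells are a clone whose specificity is already established, and the response dwarfs both controls.

**Action:** Subtract the solvent frequency from each stimulated CD154 frequency as usual. Compare the lots across matching dilutions, and accept the new one if it meets your normal tolerance.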